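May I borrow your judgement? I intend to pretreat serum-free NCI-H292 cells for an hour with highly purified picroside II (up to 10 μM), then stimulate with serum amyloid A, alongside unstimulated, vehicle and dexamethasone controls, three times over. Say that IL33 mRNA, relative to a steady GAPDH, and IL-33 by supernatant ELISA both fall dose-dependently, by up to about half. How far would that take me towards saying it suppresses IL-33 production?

If this result were to mislead you, the likeliest unseen step would be cell injury from picroside II plus serum amyloid A in serum-free medium, since none of your controls directly measures survival in that combination. To explain the ELISA, though, you would need to lose something like half the producing cells. That should lower RNA yield and, unless you equalised input, the GAPDH signal, and cell loss alone would not halve IL33 relative to GAPDH in the survivors. IL-33 is also a nuclear alarmin that escapes damaged cells, so membrane injury would tend to raise it in the supernatant. With a generally well-tolerated glycoside at 10 μM or less, toxicity is an unlikely explanation. A parallel viability measurement would document that cheaply.

You might also ask whether the compound merely blocks release or interferes with the ELISA. Neither would lower the transcript, so the agreement between your two readouts argues against both as the main cause.

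Provided serum amyloid A clearly induces IL-33 and you compare against matched vehicle, you can reasonably say that picroside II dose-dependently suppresses induced IL-33 expression and output in NCI-H292 cells, by up to about half. The mechanism, and whether it holds in primary airway cells, would be separate questions.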